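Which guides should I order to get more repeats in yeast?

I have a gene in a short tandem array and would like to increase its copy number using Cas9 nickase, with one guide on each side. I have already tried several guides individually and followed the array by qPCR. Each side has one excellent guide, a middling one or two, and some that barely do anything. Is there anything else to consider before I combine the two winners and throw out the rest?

Keep the rest, because your best partner is probably among them. Solo performance doesn't add up predictably. Two winners together may give little more than one, and sometimes the array won't expand at all. A winner opposite a middling guide can give around two to three times their summed rates, and even your apparent duds may boost it substantially.

Keep one excellent guide. On the other side, start with one that manages a third to half as much alone, and build a second pair with a dud. Were your individual tests done in the exact strain you will use? If not, repeat them there, as moving a target can change its strength.

Grow pairs, singles and a no-guide control under induction for about three days, with at least three replicates. Compare (final copies − starting copies) / generations, and keep the fastest pair. If it stalls, try turning one side down.

Only a few pairs on two arrays support this advice, so run your two winners alongside and see for yourself.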